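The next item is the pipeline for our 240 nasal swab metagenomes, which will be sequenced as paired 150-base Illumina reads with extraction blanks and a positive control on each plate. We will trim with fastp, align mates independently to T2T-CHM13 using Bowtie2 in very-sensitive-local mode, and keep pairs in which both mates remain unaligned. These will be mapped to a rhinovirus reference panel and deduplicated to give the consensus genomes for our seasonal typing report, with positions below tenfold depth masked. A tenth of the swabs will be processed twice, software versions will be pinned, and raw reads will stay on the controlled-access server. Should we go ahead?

Our host filter is aggressive, so we should consider whether it could remove rhinovirus. Local alignment can accept a match of only about 30 bases, and one aligned mate discards the pair. That would matter for a virus with close counterparts in the human assembly, but rhinovirus does not integrate and has no substantial human homology. We might lose reads touching the poly(A) tail and a few chance matches, which is very unlikely to affect typing.

The swabs will also be harder material than the positive control, probably with more human sequence, less virus and strains further from the references. A good control therefore cannot promise complete genomes from every swab. Still, mapping to a panel reduces the divergence problem, and masking below tenfold depth after deduplication means that poor recovery should appear as gaps instead of borrowed reference sequence. Mixed infections may make an occasional consensus ambiguous, though distinct types should mostly map to different panel members.

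Carryover from a strong sample could suggest a false infection, but the blanks on each plate should reveal widespread contamination, the depth threshold suppresses stray reads, and the repeated swabs show whether calls reproduce. Residual human reads pose little privacy risk, because we are reporting viral consensus sequences and keeping the raw data under controlled access.

None of these risks looks likely to distort a seasonal typing report, so we will go ahead with the pipeline as written.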